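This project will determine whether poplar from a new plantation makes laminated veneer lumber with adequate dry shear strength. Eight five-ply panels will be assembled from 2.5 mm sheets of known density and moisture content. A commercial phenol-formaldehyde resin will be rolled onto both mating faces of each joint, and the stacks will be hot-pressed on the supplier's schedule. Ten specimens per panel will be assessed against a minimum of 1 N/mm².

The coating procedure will stand as written. Treating both mating faces is a concern when citric acid is the only binder. In that system the wood's own polymers act as the adhesive, two equally coated faces can delaminate, and each joint should pair a treated face with an untreated one. These panels use phenol-formaldehyde, which cures into an adhesive layer of its own. Spreading it on both surfaces is ordinary practice, provided the combined amount matches the supplier's rate per glue line.

We will verify that rate by weighing, inspect sawn edges, and record shear strength and percentage wood failure for every specimen. Strength will be calculated as failure load divided by sheared area. Because specimens from one panel share a pressing, we will average them and treat the eight panel means as the independent observations.

We will report their mean with a 95% t interval on seven degrees of freedom. Mean strength will be judged adequate if the lower limit exceeds 1 N/mm². Any delaminated or substandard panel will also be reported individually.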